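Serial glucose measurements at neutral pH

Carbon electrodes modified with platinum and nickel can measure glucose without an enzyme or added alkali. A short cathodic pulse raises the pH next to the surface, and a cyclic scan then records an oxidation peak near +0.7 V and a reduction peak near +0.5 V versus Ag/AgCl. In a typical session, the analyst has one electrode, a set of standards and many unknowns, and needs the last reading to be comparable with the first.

The two peaks belong to nickel, and this determines how the electrode should be cleaned. Platinum chiefly provides hydroxide, whereas NiOOH reacts with the sugar. The oxidative cleaning familiar from poisoned platinum is therefore a poor guide. Holds of just 0 to +0.2 V impair reuse, probably because oxidized nickel retains gluconate. A mildly negative potential is thought to release it.

In still solution, apply −0.9 V for 20 s and immediately scan from 0 to +0.8 V and back at 50 mV/s. Then hold at −0.2 V for 60 s before changing the solution. Although the opening pulse is more negative, it cannot replace this hold, and later samples will read low if it is the only treatment.

These hold conditions are a starting point rather than an established optimum, and strongly anodic cleaning remains untested on this surface. Compare nearby potentials, and no hold, by repeating the highest standard on separate electrodes. Adopt the condition with the least drift in raw current, then verify blanks and spike recovery.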